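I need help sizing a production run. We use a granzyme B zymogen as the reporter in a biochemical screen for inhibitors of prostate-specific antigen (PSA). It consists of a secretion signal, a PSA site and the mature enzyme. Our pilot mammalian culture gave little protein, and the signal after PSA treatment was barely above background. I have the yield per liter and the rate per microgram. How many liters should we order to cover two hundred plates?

Redesign before scaling, because more liters may only buy more poorly activatable protein. Insert trypsinogen's acidic, enterokinase-cleavable propeptide between the secretion signal and the PSA site, keeping the cut exactly at granzyme B's mature N-terminus. Although foreign to granzyme B, this segment can improve expression and make the difference between undetectable and useful activity.

The evidence is thin, so pilot both versions without enterokinase present, allowing about a day for activation. Measure yield and activity per milligram separately. Then calculate liters as total activity needed divided by the product of milligrams per liter and activity per milligram.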